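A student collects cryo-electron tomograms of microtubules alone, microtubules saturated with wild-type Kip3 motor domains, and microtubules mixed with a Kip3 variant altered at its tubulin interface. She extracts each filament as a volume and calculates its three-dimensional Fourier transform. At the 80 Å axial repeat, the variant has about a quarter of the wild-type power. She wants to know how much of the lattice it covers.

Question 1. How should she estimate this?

She should integrate the motor density in subtomogram averages. She aligns on tubulin, includes intact segments whatever their apparent coating, and matches protofilament number, defocus and orientation to the tilt axis across samples. After averaging lengthwise and scaling to the wall, she totals the density, M, in a shell thick enough to contain displaced heads. Relative coverage is (M − M_bare)/(M_saturated − M_bare).

Question 2. Why doesn't a quarter of the power establish half coverage?

Power follows occupancy squared only when order stays constant. In a tomogram, as in a projection, heads that stray from their regular positions add less to the repeat. A completely filled lattice with about 15 Å of root-mean-square axial displacement would give the same reading.

Question 3. Suppose the shell holds nearly as much density as wild type. What follows?

The variant binds abundantly but is disordered, and it may reconstruct poorly. Because the density score is not well validated and can miss extremely mobile heads, she should check it by co-sedimentation under matching buffer and nucleotide conditions, including a microtubule-free control.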